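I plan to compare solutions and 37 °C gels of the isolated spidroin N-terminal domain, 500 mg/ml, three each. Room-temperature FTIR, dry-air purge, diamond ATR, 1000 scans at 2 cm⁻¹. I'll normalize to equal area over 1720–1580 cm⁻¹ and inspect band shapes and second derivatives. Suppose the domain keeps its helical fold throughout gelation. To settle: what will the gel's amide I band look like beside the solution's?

Amide I analysis was developed largely on soluble globular proteins of known structure. Applied by ATR, it relies on the protein signal being distinguishable from water, on good crystal contact, and on the first micrometre or so representing the bulk. The spidroin N-terminal domain is a globular five-helix bundle, so the usual assignments apply. The question is whether its gel meets the sampling conditions.

Water bends near 1640 cm⁻¹, inside the normalization window, and dominates spectra of dilute protein. At 500 mg/ml, however, peptide groups are at roughly 4–5 M and should supply most of the absorbance. Gelation in a closed vessel leaves the water content unchanged, so its contribution is nearly equal in both samples. Appreciable drying during 1000 scans could alter that balance, but the purge normally passes through the optics, and a cover protects the sample.

Contact and surface sampling are also unlikely to mislead. A soft, wet gel conforms well to diamond, and area normalization removes modest differences in overall intensity. An adsorbed layer a few nanometres thick contributes only around a percent of the signal at this concentration. Solution and gel also have nearly the same refractive index, so ATR band distortion should be shared.

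Finally, packing intact helices together can change their hydration and vibrational coupling. This might shift the band by a wavenumber or two, far short of the roughly 25–30 cm⁻¹ needed to mimic intermolecular β-sheet.

If the fold is retained, the gel's normalized band should therefore nearly overlay the solution's, with a maximum around 1650 cm⁻¹ and the same dominant helical minimum in the second derivative. Slight broadening is possible, but no substantial new component should appear at 1620–1630 cm⁻¹ or near 1695 cm⁻¹. A strong new band around 1620 cm⁻¹ would be evidence against the supposition.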